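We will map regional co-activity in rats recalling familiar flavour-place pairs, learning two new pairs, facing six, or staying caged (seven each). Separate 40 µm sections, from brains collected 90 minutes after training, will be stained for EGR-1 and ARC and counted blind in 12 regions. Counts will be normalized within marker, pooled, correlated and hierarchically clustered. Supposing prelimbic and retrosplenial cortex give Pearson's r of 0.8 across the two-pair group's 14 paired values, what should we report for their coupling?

EGR-1 and ARC are both induced by recent activity, and sections from one brain share that animal's experience, arousal and fixation. The 14 points are therefore seven rats measured twice. The two proteins also differ in baseline expression and inducibility.

Could combining them create the correlation? If each marker were standardized within the two-pair group, region by region, the pooled r would be the average of the two separate correlations, and 0.8 would require both to be at least 0.6. Our plan does not ensure this. Scaling to caged controls or across all groups can leave ARC high in both regions and EGR-1 lower in both. Two such clouds can give 0.8 with little correlation inside either.

We should therefore not report 0.8 with n = 14 as the coupling. We will plot the points by marker, report each marker's correlation with n = 7, and obtain a combined estimate by averaging each rat's two standardized values. Even if that remains 0.8, its 95% interval will be roughly 0.1 to 0.97. Clustering will also be repeated for each marker, with any resampling done by whole rat.

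If the markers agree, we will report that prelimbic and retrosplenial activity covaried across animals, with the strength poorly determined. If the relationship vanishes within markers, we will attribute it to pooling. Calling it specific to learning two pairs will require a direct comparison with the other groups.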